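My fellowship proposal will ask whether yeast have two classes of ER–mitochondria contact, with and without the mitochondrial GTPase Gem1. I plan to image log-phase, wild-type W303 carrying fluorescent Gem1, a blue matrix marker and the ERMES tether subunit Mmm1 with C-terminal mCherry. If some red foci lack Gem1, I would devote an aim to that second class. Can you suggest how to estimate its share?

First establish that each red focus is a contact, because your reporter could create the second class by itself. In W303, C-terminally tagged Mmm1 forms foci away from mitochondria, with no detectable ERMES partners, in approximately a quarter of cells. Any of these that lacked Gem1 would enter your new category despite tethering no mitochondrion.

The best change is to put mCherry on the C terminus of Mdm12 at its native locus. In cells grown like yours, foci of this ERMES subunit remain on mitochondria with their partners. Keep the matrix marker, and divide the Mdm12 foci without detectable Gem1 by all Mdm12 foci.

If the deadline ties you to Mmm1, examine about 100 live cells in complete stacks, with slices 0.2–0.3 µm apart and small mitochondria well labelled. Should separate foci appear, first try retaining only those on or beside mitochondria in single slices. That filter might also remove faint real contacts, so state the fractions of foci dropped and cells affected. Base the aim itself on the Mdm12 measurement.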